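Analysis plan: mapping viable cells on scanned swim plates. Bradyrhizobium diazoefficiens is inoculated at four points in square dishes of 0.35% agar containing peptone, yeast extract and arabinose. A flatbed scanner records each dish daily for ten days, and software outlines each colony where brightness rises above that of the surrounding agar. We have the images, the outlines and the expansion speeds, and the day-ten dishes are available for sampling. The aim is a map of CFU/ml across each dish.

Agar outside the outlines will be measured directly. We will not assign the outline a broth-like threshold of 10⁷–10⁸ cells/ml and extrapolate an exponential decline. That predicts about 10⁵ CFU/ml a few millimetres out, which can be 100-fold too low. A thin, hazy layer can hide many cells, and some swimmers appear to travel ahead without growing to full density, so neither the outline nor its speed fixes the outer count.

1. We will plan for roughly 10⁷ CFU/ml at 4 mm beyond an outline and 10⁸ in the gaps between colonies.
2. A separate uninoculated dish will serve as the blank for both imaging and plating, since the background on a test dish may be populated.
3. We will sample at several measured distances, working inward to the edge and centre, and sample the gaps with fresh tips. A pilot transect will extend until counts reach the detection limit.
4. Each 100 µl of agar will go into 900 µl of sterile diluent and be vortexed for 30 seconds, shaken for 10 minutes and vortexed again.
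5. We will plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, extending to 10⁻⁸ for turbid agar, and count after about five days. The pilot will narrow this range.
6. CFU/ml will equal mean colonies per drop divided by (0.02 ml × total dilution), including the first tenfold step. Twenty colonies at 10⁻⁴ therefore means 10⁷ CFU/ml.
7. High outer counts will be checked by microscopy of fluorescently tagged cells before being rejected as carryover. No gap will be labelled a killing zone without live/dead staining and an outgrowth test in fresh medium.

The planning figures are rough guides from one strain and do not define the shape or reach of the tail. The map will therefore rest on our own transects.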